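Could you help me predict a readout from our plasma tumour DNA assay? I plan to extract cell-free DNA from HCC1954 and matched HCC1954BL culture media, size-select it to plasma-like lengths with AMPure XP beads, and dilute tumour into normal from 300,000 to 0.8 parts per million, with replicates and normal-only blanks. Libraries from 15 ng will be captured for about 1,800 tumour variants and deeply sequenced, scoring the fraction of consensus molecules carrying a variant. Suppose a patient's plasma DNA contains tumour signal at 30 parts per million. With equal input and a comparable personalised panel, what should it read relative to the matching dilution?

The readout is a ratio of variant-bearing molecules to all molecules at the same sites, so losses that affect tumour and normal DNA equally change its precision without changing its expected value. An input of 15 ng contains roughly 4,500 haploid genomes, giving about eight million opportunities across 1,800 sites. A variant fraction of 30 parts per million corresponds to about 240 variant molecules before losses. At a rough recovery of 30–50%, some 70–120 remain, with counting noise near 10%.

One concern is that culture-derived DNA might behave differently from plasma DNA. Its fragment ends and length distribution can differ, and bead selection only approximates the plasma profile. However, both components of the mixture come from culture medium and undergo the same selection, so most recovery differences cancel. Patient tumour fragments tend to be somewhat shorter than the background, but most remain well within the range that ligation and capture recover. A twofold error would require a twofold preference for tumour over normal molecules, averaged across 1,800 sites, which is unlikely. Differences in background error matter mainly near the bottom of the series, and the blanks will show how far below 30 parts per million the culture background lies.

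The other concern is the definition of a matching dilution. HCC1954 is aneuploid and most variants occupy only some copies of their locus, so 30 parts per million by mass gives a lower variant fraction. Expressing the series as tumour signal, using the variant fraction measured in undiluted tumour DNA, puts both samples on the same scale.

On that scale, the patient sample should read about the same as the matching dilution, near 30 parts per million, for a ratio of approximately one. Individual readings of roughly 24–36 would be ordinary sampling variation, and no correction for the culture origin is warranted.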